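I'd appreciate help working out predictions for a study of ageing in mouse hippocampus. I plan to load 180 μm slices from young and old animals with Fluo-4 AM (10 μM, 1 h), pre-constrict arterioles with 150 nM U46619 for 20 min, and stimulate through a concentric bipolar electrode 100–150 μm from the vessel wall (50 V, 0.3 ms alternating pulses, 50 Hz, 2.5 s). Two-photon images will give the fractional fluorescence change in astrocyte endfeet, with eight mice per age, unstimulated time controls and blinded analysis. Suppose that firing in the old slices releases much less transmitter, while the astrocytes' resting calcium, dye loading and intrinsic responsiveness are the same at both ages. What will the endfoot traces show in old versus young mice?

Endfeet in old slices should show smaller fractional fluorescence rises, probably with slower onset and more failures. Young endfeet should brighten within seconds of the train and then recover, while time controls stay roughly flat.

The stimulus fires axons, whose transmitters activate astrocyte receptors and release calcium from internal stores. With resting calcium, loading and responsiveness matched, much less transmitter means a weaker signal. The reduction need not be proportional, because both the calcium response and Fluo-4 are nonlinear.

Could 50 V raise astrocyte calcium directly and hide the difference? That route would have to dominate the response, which is unlikely at your spacing. A concentric electrode's field falls steeply with distance, so injury is concentrated near the tip, and astrocytes are far less electrically excitable than axons. A modest direct contribution would be shared by both ages, narrowing the proportional gap without reversing it.

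Compare peak and integrated responses with the mouse as the unit of analysis, and expect both to be lower in the old group.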